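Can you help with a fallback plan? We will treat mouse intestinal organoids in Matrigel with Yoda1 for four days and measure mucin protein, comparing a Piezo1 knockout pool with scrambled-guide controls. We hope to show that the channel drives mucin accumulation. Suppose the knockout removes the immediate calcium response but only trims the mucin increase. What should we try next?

You would be comparing a response that takes moments with one that builds over days. They need not share a route, because lengthy exposure may let a compound work beyond its intended target. Expecting mucin to follow calcium could lead you to blame sound editing, or to credit the channel with the whole increase.

Yoda1's slow effects commonly go when PIEZO1 goes, but losing calcium doesn't guarantee it. The record across labs is uneven, so organoids need their own test.

First genotype the pool and recheck calcium at your working passage and highest dose. Then measure early transcripts and day-four mucin across several doses, against matched vehicle, in three independent experiments, estimating the retained response for each. Above all, derive validated null clonal organoids, since pools can hide functional cells. If the increase vanishes in those clones, leftover functional cells probably explain it. Only if it persists there should you call that portion off-target.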